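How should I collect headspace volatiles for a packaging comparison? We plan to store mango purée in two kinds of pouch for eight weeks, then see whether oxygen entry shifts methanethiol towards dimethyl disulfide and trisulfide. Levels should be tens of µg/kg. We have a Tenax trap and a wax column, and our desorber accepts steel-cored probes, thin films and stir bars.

Best answer: You're measuring a conversion that the measurement itself might carry out. Whenever a procedure can turn one form into another, the starting form reads low and the product reads high. Plant biologists see a version of this when PCR yields a "spliced" bZIP60 peak from unspliced template, probably through miscopying at hairpins.

If your sampler oxidises methanethiol, you could blame the pouch for chemistry that happened after you opened it.

So don't choose on coating alone. Steel-cored probes, including carbon-containing ones, can return no methanethiol and may overstate polysulfides. Oxidation on the metal is one unconfirmed explanation. Seal 3 g of purée with internal standard in a 20 mL vial, and suspend a thin-film SPME device and one glass-jacketed PDMS stir bar above it. Leave it unstirred for 150 minutes at 40 °C, then desorb both in one tube, ramping to 240 °C. Not every lab gets the same results, so first add methanethiol by itself at about 10 µg/kg, and check that it appears while the polysulfides stay level.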